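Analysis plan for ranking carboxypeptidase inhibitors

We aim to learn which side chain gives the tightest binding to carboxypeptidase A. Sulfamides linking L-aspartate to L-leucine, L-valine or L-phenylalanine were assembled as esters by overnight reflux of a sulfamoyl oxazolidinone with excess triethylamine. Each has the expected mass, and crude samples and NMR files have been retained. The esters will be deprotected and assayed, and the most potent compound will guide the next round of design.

No compound will be ranked until its diastereomer ratio is known. Prolonged hot base may invert either α-centre without changing the mass, so apparent side-chain preferences could reflect differing L,L content. For independent inversion fractions p and q, the unwanted diastereomer fraction is p(1−q) + q(1−p), or 18% when both are 10%.

We will inspect crude and purified esters for paired α, β and carbonyl carbon signals, then quantify by HPLC. Spiking with a reference made from one D partner will verify separation. Chiral HPLC will establish enantiomeric purity.

Mixtures will be remade, because the other isomers' potency is unknown. The aspartate ester hydrochloride will be heated in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, for 24 hours at 60 °C with a gas trap. The isolated crude chloride will be combined with 1.1 equivalents of its partner in ice-cold dichloromethane, given triethylamine last, and stirred for 30 minutes at room temperature.

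Because evidence on this scrambling is sparse, replacements will face the same checks, repeated after deprotection.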